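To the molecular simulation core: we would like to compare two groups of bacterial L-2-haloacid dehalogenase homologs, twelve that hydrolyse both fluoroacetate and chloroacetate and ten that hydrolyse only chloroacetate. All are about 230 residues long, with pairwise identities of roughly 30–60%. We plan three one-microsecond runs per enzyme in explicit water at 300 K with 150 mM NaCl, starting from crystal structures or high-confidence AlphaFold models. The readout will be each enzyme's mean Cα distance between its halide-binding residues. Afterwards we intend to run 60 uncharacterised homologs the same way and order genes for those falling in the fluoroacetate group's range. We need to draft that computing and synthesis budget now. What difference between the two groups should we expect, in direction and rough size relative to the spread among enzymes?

The tempting expectation is a tighter pocket in the defluorinating enzymes, since fluoride is smaller and needs close stabilisation as it leaves. The scale is small, though. A carbon to fluorine bond is about 0.4 Å shorter than a carbon to chlorine bond, and the ionic radii differ by about 0.5 Å.

Would that reach the Cα atoms? Their separation reports where the backbone sits, while the halide touches side-chain tips several ångströms away. A rotamer change or substitution can reshape the pocket without moving the backbone. Conversely, a shifted helix or cap domain can change the Cα distance while preserving the contacts. At 30–60% identity, homologs typically differ by 1 to 1.5 Å across the core backbone. Active sites are more conserved, but I would still assume around 0.5 Å of scatter unrelated to fluoride.

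Could the activity nevertheless demand a distinctly compact backbone? All twelve defluorinating enzymes also accept chloroacetate, so their pockets must accommodate the larger halide. Cleaving the bond to fluorine depends on transition-state electrostatics, hydration and nucleophile alignment, which a mean ground-state distance barely constrains. Longer sampling would not rescue this, because it sharpens each enzyme's mean without shrinking real differences among enzymes. Starting-model error is a lesser concern, since these backbones should be reliable. Shared ancestry could produce an offset if the groups fall in different clades, but that would add little to what the sequences already tell you.

I therefore expect a difference near zero, probably no more than 0.2 to 0.3 Å, with no dependable direction and smaller than the spread within either group. I am fairly confident of extensive overlap, and less sure of those figures. The fluoroacetate group's range would then admit most of the 60 candidates regardless of activity.

I would leave the 180 microseconds of screening out of the budget and fund synthesis and direct fluoride-release assays for the 60 homologs instead.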